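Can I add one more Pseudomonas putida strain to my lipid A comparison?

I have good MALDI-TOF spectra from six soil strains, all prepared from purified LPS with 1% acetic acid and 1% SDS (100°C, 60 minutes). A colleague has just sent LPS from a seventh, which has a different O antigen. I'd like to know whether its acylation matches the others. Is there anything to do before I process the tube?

Test a small portion first, and verify on a silver-stained gel that hydrolysis erases the ladder seen in an equal untreated load. Members of one species can differ enough to require roughly quadruple the acid, SDS and heating time, and MALDI hardly registers uncleaved LPS. Should rungs remain, try both reagents at 2% and afterward at 4%, pulling aliquots every hour up to four. Use the mildest combination that works. After any such increase, compare your spectrum with one from separately purified LPS boiled in 1 M acetic acid for 1.5 to 4 hours.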